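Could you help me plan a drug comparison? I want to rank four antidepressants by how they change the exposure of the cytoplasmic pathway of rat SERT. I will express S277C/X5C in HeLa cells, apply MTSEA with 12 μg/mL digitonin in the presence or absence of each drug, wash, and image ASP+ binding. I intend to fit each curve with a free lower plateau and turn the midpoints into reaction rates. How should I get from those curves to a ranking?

The detail that matters is your 12 μg/mL digitonin. At that dose, poorly permeabilized cells leave transporter unmodified, so even 5 mM MTSEA removes only about half of binding. Full modification abolishes it. Your rates would therefore reflect reagent access as well as pathway exposure.

Use 25 μg/mL throughout. Keep binding as the readout, since this dose nearly abolishes uptake but preserves more than half the ASP+ signal.

Apply 1 μM to 5 mM MTSEA with digitonin, with or without drug, for five minutes at 22 °C. Wash, add 10 μM ASP+ for five minutes, wash rapidly three times, and image only membrane fluorescence. Subtract the background with 10 μM fluoxetine. Normalize to MTSEA-free cells given the same digitonin and drug, and use those cells to confirm that the drug washes out. Run the X5C parent alongside, expecting inhibition a few hundred times slower.

Calculate k = ln(2)/(300 s × IC50), with IC50 in molar units. Rank the drugs by their change in k from the drug-free value, all at 25 μg/mL.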